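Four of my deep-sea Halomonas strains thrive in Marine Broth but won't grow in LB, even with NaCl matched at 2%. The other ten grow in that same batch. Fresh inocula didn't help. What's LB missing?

Probably just enough salt. Halomonas strains often need more NaCl in LB than in Marine Broth, so try 8% first. The reason is uncertain, but Marine Broth contains over 3% salts in all, so matching NaCl alone lowers salinity. Magnesium is the next suspect. Marine Broth supplies tens of millimolar, whereas LB has only traces, and less calcium and potassium too.

I would test the four, plus one good grower, alongside Marine Broth and unsupplemented 2% NaCl LB, moving to media 2 to 5 if the first fails:

1. Raise your LB to 80 g/L total NaCl, counting the salt already in it.
2. Add 20 mM MgSO4 or MgCl2 to your 2% LB to test magnesium alone.
3. Add the magnesium plus 2 mM CaCl2 and 10 mM KCl to cover the other major cations.
4. Make up LB's tryptone and yeast extract in artificial seawater, omitting the NaCl. Rescue only here suggests other ions or an intermediate salinity.
5. Repeat the seawater version with a quarter of the nutrients. LB is about two and a half times as rich as Marine Broth, which can inhibit some isolates.

Adjust everything to about pH 7.5, as LB is usually more acidic than Marine Broth. Add magnesium and calcium from separate sterile stocks after autoclaving to limit precipitation, and keep uninoculated blanks so mineral haze isn't mistaken for growth. Inoculate at about OD600 0.01, shake at your usual temperature and follow for three to five days, or two weeks from frozen stock. Passage any positives twice more, because salts carried over from Marine Broth can support the first culture.

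If none works, try Marine Broth's 5 g/L peptone, 1 g/L yeast extract and 0.1 g/L ferric citrate in artificial seawater, with and without the iron. For comparisons across all fourteen strains, use the simplest recipe that supports them all. Check the other ten before switching to 8%, as some may prefer 2%.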